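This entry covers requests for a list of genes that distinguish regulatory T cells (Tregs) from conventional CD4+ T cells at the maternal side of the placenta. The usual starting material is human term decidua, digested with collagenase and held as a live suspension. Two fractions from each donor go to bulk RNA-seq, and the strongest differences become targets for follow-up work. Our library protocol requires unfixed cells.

Some decidual Tregs express CD127, so blood gates can distort the gene list.

1. Sort Tregs as CD25-high CD26-low, ignoring CD127, because CD26 separates the lineages better here.
2. Take conventional cells as CD25-low/intermediate, leaving a gap. Keep PD-1-high cells, since dropping these probable effectors makes shared activation genes look Treg-specific.
3. Retain CD25/CD127 gating for blood, where it works.
4. Check purity and recovery by staining a fixed aliquot for FOXP3 and Helios, because evidence is limited and laboratories disagree.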